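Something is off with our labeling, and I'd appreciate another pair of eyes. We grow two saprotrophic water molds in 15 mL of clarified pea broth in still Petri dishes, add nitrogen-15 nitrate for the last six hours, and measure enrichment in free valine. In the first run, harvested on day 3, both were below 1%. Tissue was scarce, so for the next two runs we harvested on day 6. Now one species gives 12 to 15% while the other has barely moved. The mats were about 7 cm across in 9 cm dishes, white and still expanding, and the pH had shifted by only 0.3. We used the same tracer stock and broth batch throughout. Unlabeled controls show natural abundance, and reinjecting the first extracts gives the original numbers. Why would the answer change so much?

My best bet is that the extra three days changed the cultures' nitrogen status. Pea broth supplies amino acids and peptides, which are generally used ahead of nitrate. On day 3, both species probably had enough. By day 6, one had run low and begun assimilating nitrate, with less unlabeled valine around to dilute the signal. Your mats covered about 60% of the surface, and in shallow broth most of the free amino acids can be gone by then. A mat can keep spreading, possibly on internal reserves, and a steady pH says little about what remains.

There are three possible explanations for the other species:

- It may not have exhausted its organic nitrogen. Equal diameters can hide very different biomasses, and if so, washing away the broth should bring on labeling.
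- It may be unable to use nitrate. This is typical of Saprolegnia, Achlya and their relatives, whereas many Pythium species use it well. In that case you need a different tracer.
- It may use a little nitrate regardless of depletion. Look for enrichment consistently above your unlabeled controls.

Your controls and reinjections argue against an analytical fault, so I'd go straight to a medium swap. Rinse day 3 and day 6 mats of both species, allow about 12 hours in the new medium, and label three dishes per treatment for the usual six hours:

- Give one set fresh pea broth, renewed when you add the labeled nitrate, since large mats can drain it quickly. Enrichment in the responsive species should fall sharply at day 6 if depletion is the cause. If it stays high with amino acids still present, mat age is more likely responsible.
- Give another nitrogen-free glucose and salts, then labeled nitrate. Even day 3 mats should now label if they can use it.
- Treat a third like the second, but use about 1 mM labeled ammonium. Labeling here alone points to an inability to use nitrate.

Record dry weights and assay the spent broth for ammonium and free amino nitrogen against uninoculated broth, starting with any you saved from earlier runs.

For the real comparison, take each species while a similar share of the amino acids remains, about half or more. Try mats about 4 cm across, but confirm by assaying every dish. Pool several to get enough tissue and use the same transfer before labeling, keeping both fed and starved sets because the species may differ in only one. If your interest is valine synthesis rather than nitrate use, ammonium is the better tracer.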